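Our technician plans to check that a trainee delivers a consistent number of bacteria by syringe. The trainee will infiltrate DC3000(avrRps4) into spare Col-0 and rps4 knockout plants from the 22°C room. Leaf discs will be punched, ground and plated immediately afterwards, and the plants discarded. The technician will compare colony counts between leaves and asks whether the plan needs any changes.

A hasty reading of resistance at 22°C would wrongly dismiss RPS4. The Col-0 knockout resists there, partly through SNC1, although it is fully susceptible at 24°C. Labs' results vary, so anyone scoring resistance should check both temperatures in their own chambers.

These discs, however, are taken straight after infiltration. The counts show how many bacteria went in, before growth or defence has had time to change the number. A second temperature would reveal nothing more about the trainee's technique. Go ahead at 22°C as planned.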